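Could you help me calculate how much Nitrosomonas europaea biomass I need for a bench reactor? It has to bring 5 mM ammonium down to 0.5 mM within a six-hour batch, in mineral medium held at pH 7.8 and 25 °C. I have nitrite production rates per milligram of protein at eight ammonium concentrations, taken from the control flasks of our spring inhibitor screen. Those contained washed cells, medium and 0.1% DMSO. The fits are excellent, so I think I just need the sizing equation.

Get solvent-free kinetics before sizing anything, because your reactor will contain no DMSO. At 0.1%, it can lower both whole-cell apparent Km and Vmax by roughly 10% to a third while growth and fits look normal. Your species appears less sensitive than Nitrosospira multiformis, but you could still overestimate the biomass required. Findings vary between labs, so measure the effect in your strain instead of applying a correction factor.

1. Label the spring parameters as solvent-specific and probably low.

2. Wash about four independent cultures, and divide each between plain medium and medium with 0.1% DMSO.

3. Run both ammonium series side by side at pH 7.8 and 25 °C, continuing to saturation. The plateau matters most, since rates at low substrate barely move when both parameters fall together.

4. Fit v = Vmax × S/(Km + S) to each curve. Express S and Km as total ammonium to match your target, and say so. The free ammonia fraction is 1/(1 + 10^(pKa − pH)), or about 3.4% with a pKa of 9.25.

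5. For each parameter, take the natural log of every culture's DMSO-to-plain ratio. Calculate mean ± t × SD/√n, with t = 3.18 for four cultures, and exponentiate. Reuse the spring data only if both 95% intervals fit within the error your design can tolerate.

6. Report the solvent-free means with confidence intervals across cultures, listing the solvent bias separately.

7. Put those means into the integrated rate equation, X = [Km × ln(S0/Sf) + (S0 − Sf)]/(Vmax × T). Here S0 is 5 mM, Sf is 0.5 mM and T is six hours. With Km in mM and Vmax in mmol per milligram of protein per hour, X is milligrams of protein per litre.

This assumes ample oxygen and constant active biomass, so confirm it with a pilot batch.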